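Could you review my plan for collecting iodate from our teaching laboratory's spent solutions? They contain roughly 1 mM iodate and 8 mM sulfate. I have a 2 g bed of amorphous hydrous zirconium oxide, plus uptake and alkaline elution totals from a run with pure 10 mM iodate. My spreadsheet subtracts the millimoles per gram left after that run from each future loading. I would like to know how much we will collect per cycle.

Measure recovery again on fresh oxide loaded with the spent solution itself, at its working pH. The amount that resists alkali depends on how the bed was loaded, so it cannot be a constant in your spreadsheet.

Concentrated pure iodate leaves roughly a sixth of its load behind. Your feed will probably load only a few tenths of a millimole per gram, so subtracting that residue could erase most of the predicted yield. Yet beds loaded from such feeds usually strip almost completely. Sites that hold iodate stubbornly need not fill first, and sulfate may occupy them, though this explanation is unconfirmed.

Feed the bed until the outlet concentration C settles at the inlet concentration C₀. Calculate uptake as q = Σ(C₀ − C)ΔV/m, with fraction volume ΔV and oxide mass m, keeping negative terms. Rinse briefly, elute with 0.1 M NaOH until release is negligible, and divide the amount collected by qm.

Rinse, pass 0.1 M HCl until outlet and inlet pH agree, and repeat several times. List the first cycle separately, because it may yield less.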